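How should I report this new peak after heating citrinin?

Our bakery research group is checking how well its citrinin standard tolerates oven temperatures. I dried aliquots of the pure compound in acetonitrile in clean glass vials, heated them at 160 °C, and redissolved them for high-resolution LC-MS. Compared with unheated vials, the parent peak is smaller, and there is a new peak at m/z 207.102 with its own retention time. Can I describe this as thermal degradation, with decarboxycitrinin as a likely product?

A shrinking citrinin peak does not tell you where the compound went, since both breakdown and attachment to carbohydrate remove the parent. Sugar conjugates can also give a fragment at m/z 207.102, so it is worth asking what else was in the vial.

Had starch been present during heating, you would need to digest it with α-amylase and look for products that have lost both water and CO₂, starting at m/z 369.154. Modelling that reaction with methyl glucoside would be unreliable, because it can use up citrinin while leaving almost no identifiable conjugates.

You heated pure standard in clean glass, however. There was no carbohydrate to bind to and there is nothing to digest, so thermal degradation is the right description.

Quantify the remaining citrinin against your calibration curve and express it relative to vials that were dried and redissolved without heating. Report the new peak as tentative decarboxycitrinin until its retention time and fragment spectrum match a reference. It need not account for the whole loss, as other breakdown products can form.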